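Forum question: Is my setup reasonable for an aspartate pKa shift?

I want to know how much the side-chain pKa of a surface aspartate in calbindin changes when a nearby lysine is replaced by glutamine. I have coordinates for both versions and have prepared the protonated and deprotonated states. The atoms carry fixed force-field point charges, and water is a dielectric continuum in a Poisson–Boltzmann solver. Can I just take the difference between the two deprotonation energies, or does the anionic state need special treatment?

Best answer: You can take the difference in the usual way.

Anions do raise a special concern in quantum-chemical continuum calculations, where diffuse electron density reaches past the cavity boundary. For unfitted absolute amino acid pKa values with UAKS cavities, that is a reason to prefer D-PCM with explicit escaped-charge compensation. Your solute consists of fixed point charges at atomic centers, all inside the dielectric boundary. It has no electron density to leak, and so there is nothing to compensate.

Calculate G(deprotonated) − G(protonated) for each protein, including both Coulomb and reaction-field contributions. Subtract the original protein's value from the variant's to get ΔΔG. At 298 K, the shift is ΔpKa = ΔΔG/1.364, with energies in kcal/mol.

Use the same grid, radii set, dielectric constants and ionic strength in all four calculations, and check that a finer grid leaves the answer stable. Removing a nearby positive charge should generally raise the aspartate's pKa. It is also worth trying several plausible side-chain conformations, since surface residues move.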